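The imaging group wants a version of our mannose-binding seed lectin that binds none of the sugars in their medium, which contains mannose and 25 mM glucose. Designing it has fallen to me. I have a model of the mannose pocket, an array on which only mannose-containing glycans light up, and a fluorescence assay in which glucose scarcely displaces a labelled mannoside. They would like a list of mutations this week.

Ordinarily I would disable the mannose pocket and dismiss glucose, but neither assay excludes a separate glucose site that buries the anomeric hydroxyl. Array linkers would prevent entry, and the fluorescent probe would stay bound elsewhere. My mutant could still be loaded with glucose.

I cannot say how likely that is, so isothermal titration calorimetry comes first. For mannose and glucose, I will make twenty 2 µL injections of 20–50 mM sugar into 50 µM lectin in matched buffer, subtract dilution heats, and adjust to finish severalfold above the dissociation constant, Kd. Weak curves need fitting at several fixed stoichiometries, and flat ones need another temperature.

If glucose binds, I will repeat with saturating mannose in cell and syringe. Persistent binding would indicate an independent pocket, which I would locate from a structure before choosing mutations. Occupancy is [sugar]/(Kd + [sugar]), so even a Kd of 25 mM leaves it half full in their medium.

Finally, I will titrate the finished mutant with both sugars before handing it over.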